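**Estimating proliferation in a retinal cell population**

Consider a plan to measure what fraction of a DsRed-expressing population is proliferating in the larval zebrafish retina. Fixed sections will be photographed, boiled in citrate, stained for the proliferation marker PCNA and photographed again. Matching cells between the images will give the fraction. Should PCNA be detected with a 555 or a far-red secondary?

The red option could push the estimate towards 100%, however few cells are cycling. In fixed zebrafish retina, DsRed and YFP can outlast the boiling that quenches GFP, as well as borohydride bleaching, so the reporter itself may be scored as PCNA. Because outcomes vary among laboratories, examine unstained sections of your line before and after the exact retrieval, at the staining exposure. Compare them with a treated non-transgenic sibling. Unless their red fluorescence has dropped to that sibling's level, choose far-red and calculate the fraction from that channel.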